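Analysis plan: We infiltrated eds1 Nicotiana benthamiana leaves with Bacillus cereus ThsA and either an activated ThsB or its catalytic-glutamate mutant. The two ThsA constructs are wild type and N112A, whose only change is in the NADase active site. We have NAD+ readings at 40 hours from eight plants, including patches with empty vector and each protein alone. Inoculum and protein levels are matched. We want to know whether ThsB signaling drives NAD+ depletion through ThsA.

We will use N112A as an ordinary negative control. Extra validation is needed when a control carries a SLOG-pocket substitution, because that domain appears to restrain ThsA as well as sense its signal, and damaging it can activate the enzyme. Both of our constructs have intact SLOG domains, so that concern does not apply.

We will normalize NAD+ to empty vector and compare treatments within plants. We will conclude that signaling drives depletion through ThsA if wild type with active ThsB leaves less NAD+ than both wild type with dead ThsB and N112A with active ThsB.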